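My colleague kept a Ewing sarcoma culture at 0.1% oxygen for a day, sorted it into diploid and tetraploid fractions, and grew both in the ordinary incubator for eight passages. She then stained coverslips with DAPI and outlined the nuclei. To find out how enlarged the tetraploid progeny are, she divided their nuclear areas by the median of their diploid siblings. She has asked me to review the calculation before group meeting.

Her diploids went through the hypoxia too. Such cells can develop enlarged nuclei over later passages, approaching their tetraploid siblings, while never-hypoxic diploids stay unchanged. Her ratio could therefore sit near one despite real enlargement. She should express both fractions as log2(area / reference median), using never-exposed diploids at passage eight as the reference, or unexposed parental cells failing that. She should also recheck every fraction's ploidy now. Evidence for this drift comes from one line, so any images taken just after sorting will help show whether her diploids moved.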